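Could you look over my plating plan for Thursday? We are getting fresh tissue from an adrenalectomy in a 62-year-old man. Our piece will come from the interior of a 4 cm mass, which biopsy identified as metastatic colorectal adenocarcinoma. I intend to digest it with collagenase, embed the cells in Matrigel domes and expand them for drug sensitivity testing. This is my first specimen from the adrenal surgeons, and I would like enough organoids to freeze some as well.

Go ahead with the domes. They cause trouble when the cells being grown are primary adult human adrenocortical cells. Those form organoids by self-assembly, which a gel probably hinders, and when embedded they tend to grow adherently and disappear at passaging. For them, I would use matrix-free suspension.

Your biopsy shows that you will be growing colorectal cancer epithelium. It retains that identity in the adrenal gland and contains cells that can found organoids by dividing within a gel.

1. Trim away necrotic material and any adjoining gland, then mince and digest the tumour to small clusters.
2. Wash the clusters, resuspend them in cold Matrigel and let the domes set at 37°C.
3. Add your usual colorectal tumour organoid medium, including Y-27632 for the first few days.
4. Feed every two to three days and split before the domes become crowded.
5. Freeze early stocks, and compare morphology and CDX2 or SATB2 staining with the biopsy before starting the drug tests.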